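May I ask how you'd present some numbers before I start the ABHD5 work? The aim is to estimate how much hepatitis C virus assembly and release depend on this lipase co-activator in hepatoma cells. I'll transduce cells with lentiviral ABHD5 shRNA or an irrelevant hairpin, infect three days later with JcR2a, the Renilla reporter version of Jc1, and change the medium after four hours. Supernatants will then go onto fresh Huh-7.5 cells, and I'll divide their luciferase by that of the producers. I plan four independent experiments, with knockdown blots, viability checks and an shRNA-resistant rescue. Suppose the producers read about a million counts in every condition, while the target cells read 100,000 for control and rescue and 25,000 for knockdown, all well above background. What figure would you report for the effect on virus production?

Let's start with what makes the light. In producers, Renilla is translated from viral RNA, so it tracks entry and replication. In targets, it tracks infectious virus transferred in the supernatant. Our ratios are 0.10 for control and rescue and 0.025 for knockdown.

What would we see if ABHD5 had no role in making virus? With equal producer signals, we'd expect equal target signals. Sick cells or poor replication should show in the producers and viability checks, and an off-target hairpin effect shouldn't be reversed by resistant ABHD5.

Could something else light up the targets? Leftover inoculum or enzyme from damaged producers might carry over. But the medium change removes most input virus, this Renilla isn't secreted, and routine medium replacement and washing leave little free enzyme in target lysates. Any carryover shared across conditions would also shrink the apparent effect. Even 5,000 counts would only move a 75% reduction to 79%.

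We might also wonder whether the reporter changes what assembly requires. The longer genome can lower titres, but it is the same in every arm, and the virus still uses Jc1's structural proteins and assembly machinery. To mislead us, the insert would have to create a fourfold dependence on a particular host lipid regulator, and we have no reason to expect that. Titrating untagged Jc1 would be a useful extension, but the present estimate doesn't depend on it.

We'd report that ABHD5 knockdown reduces infectious JcR2a production by 75%, or fourfold, to 25% of control after normalizing for replication, with rescue restoring 100%. We'd plot producer counts beside the normalized ratios, showing all four experiments and an interval calculated from their log ratios. The figure covers assembly and release together, including the infectivity of the released particles, at the degree of knockdown achieved, so the remaining 25% needn't be independent of ABHD5.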